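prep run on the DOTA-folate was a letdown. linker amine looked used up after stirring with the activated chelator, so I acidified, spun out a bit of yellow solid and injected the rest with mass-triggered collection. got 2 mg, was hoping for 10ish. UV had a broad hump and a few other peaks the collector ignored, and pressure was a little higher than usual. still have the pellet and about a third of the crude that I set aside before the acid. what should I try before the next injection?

Check the pellet first, because it's probably your missing product. Folates are yellow and poorly soluble around pH 2 to 4. Dissolve a speck in 50 mM ammonium bicarbonate and run LC-MS beside the untouched crude. That also checks the coupling, since the amine could have disappeared by precipitating.

If the product is there, dissolve the pellet at pH 7 to 8, dilute the reserved crude in the same buffer, and skip the acid. Spin both and purify on C18 with 10 to 20 mM ammonium acetate near pH 7, running about 2 to 30% acetonitrile. Keep organic solvent in the sample low, protect it from light and try a small injection first.

The hump and pressure suggest more material precipitated on the column. Beforehand, wash with water, then the neutral buffer and a gradient, collecting anything yellow. Change the guard if pressure stays high.

The collector may also have missed product. Check the ignored peaks for doubly charged ions and metal complexes, especially iron at +53 Da, and test the waste if you still have it. Next time, collect by UV at 280 or 360 nm and keep everything.

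If the pellet is mostly starting amine, dissolve it fully in dry DMSO with DIPEA, after drying it well, and recouple with fresh chelator.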